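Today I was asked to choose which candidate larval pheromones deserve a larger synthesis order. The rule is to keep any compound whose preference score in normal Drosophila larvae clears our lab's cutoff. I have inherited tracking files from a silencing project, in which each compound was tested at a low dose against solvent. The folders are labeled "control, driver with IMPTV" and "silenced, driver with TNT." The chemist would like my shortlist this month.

A shortlist drawn straight from the control folder could discard good attractants. Those larvae make inactive tetanus toxin, which can itself reduce attraction, leaving them between non-expressing and silenced animals. Our cutoff is meant for normal larvae.

I can't add a fixed allowance, because no general correction exists. The shortfall may appear with one stimulus or dose and vanish with another, so even the ranking is uncertain.

I need larvae with UAS-TNT and the driver's empty landing site, in a matching background. I'll pick doses from their dose-response curves, remembering that very high doses can make neutral compounds attractive. Then I'll run them together with IMPTV, TNT and driver-only larvae, scoring each plate as (compound time − solvent time)/total time.

The cutoff gets applied to the non-expressing mean. Tukey intervals on the genotype differences will show, compound by compound, whether IMPTV falls short.

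If the order can't wait, I'll provisionally advance compounds that already pass and mark the others as unresolved. I won't reject anything on its IMPTV score.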